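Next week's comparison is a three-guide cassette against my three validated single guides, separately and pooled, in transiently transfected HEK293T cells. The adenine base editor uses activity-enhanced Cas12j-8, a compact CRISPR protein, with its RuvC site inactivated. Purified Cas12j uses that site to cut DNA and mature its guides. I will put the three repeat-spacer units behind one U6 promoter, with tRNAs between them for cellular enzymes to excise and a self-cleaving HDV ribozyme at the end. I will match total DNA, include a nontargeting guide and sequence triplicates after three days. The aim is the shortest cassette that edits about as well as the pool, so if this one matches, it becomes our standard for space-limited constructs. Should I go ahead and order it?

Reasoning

Inactivating RuvC should remove the protein's own guide maturation, so tRNAs are a reasonable way to get separate guides. RNase P and RNase Z cut at their boundaries independently of Cas12j, and HDV trims the last guide. Length is no obstacle for U6 at a few hundred bases. Competition for the editor should not spoil the comparison either, since the pool also shares one protein among three guides. The cassette has a good chance of matching.

Would a match tell us it is the shortest, though? Each repeat and spacer takes roughly 55 bases, so three need about 165. Adding around 250 for U6 and 70 for HDV brings us to 485. Two tRNAs add about 150 more, nearly a quarter of the finished cassette, and none of our comparisons asks whether they contribute anything.

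The case for them rests on how purified protein behaves. In HEK293T cells, the transcript also meets host ribonucleases. Inactive Cas12j should still bind each repeat and shelter the adjacent spacer, while exposed RNA can be cut or trimmed, potentially leaving usable guides. Complete maturation may not even be necessary, since a base editor only needs to pair its guide with the target and expose a strand to the deaminase. With abundant transcript and three days for edits to accumulate, inefficient guide production might be enough. I cannot say that a plain array will match, but it is plausible enough that we risk standardizing 150 unnecessary bases after an apparently successful experiment.

So we should order it together with one more construct, the same three repeat-spacer units in the same order without tRNAs, keeping U6 and HDV unchanged. That costs one plasmid and three more wells in the same transfection. If the plain array edits about as well as the pool at all three sites, it becomes our standard. If only the tRNA version does, we adopt that one knowing the extra length is needed.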